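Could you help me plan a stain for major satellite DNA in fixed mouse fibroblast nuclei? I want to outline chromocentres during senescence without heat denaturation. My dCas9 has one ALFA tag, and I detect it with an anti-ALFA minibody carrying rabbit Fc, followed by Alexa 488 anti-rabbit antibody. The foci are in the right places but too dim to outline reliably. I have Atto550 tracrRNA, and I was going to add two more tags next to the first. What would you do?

Rebuild the protein with six ALFA tags at each terminus, because copy number makes the biggest difference. Three adjacent tags are about as dim as one, possibly because bulky antibodies crowd each other. Beyond that, signal climbs almost proportionally up to twelve in total. Expect six per end to be about twice as bright as three per end and roughly five times as bright as a single tag. Stop there, since twelve per end gives weaker labelling and more background.

1. Arrange the construct as six tags, dCas9, six tags and a histidine purification tag. Put five-residue glycine-serine linkers between copies to match the established layout, although they add no measurable brightness themselves.
2. Assemble the purified protein with your crRNA and Atto550 tracrRNA. Bind it to the nuclei, wash, post-fix and block as in ordinary CRISPR-FISH.
3. Apply minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber.
4. Wash three times for five minutes in PBS.
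5. Apply Alexa 488 anti-rabbit antibody at 1:100 for one hour at 37°C, and wash again.
6. Dehydrate, air-dry and mount with DAPI.
7. Confirm that green foci coincide with red ones. Titrate both antibodies against a no-guide control, as these dilutions are only working starting points.
8. Compare your old and new proteins at matched concentrations in 25 to 50 nuclei each. Calculate (green foci − green background) / (red foci − red background), taking background inside the nucleus but outside the foci.

That ratio compensates for slide variation, but a protein that binds DNA poorly can still score well, so look at absolute brightness and background too.

The expected gains rest on one abundant plant repeat, which makes step 8 your check that they carry over to mouse. Don't assume that they extend to single-copy loci or live cells.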